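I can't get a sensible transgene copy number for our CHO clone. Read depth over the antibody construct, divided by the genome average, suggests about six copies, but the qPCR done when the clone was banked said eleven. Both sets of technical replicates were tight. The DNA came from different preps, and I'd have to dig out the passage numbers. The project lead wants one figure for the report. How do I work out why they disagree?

My best bet is that the two numbers use different units. Construct depth divided by genome average gives copies per haploid genome equivalent. In roughly diploid CHO cells, six therefore means about twelve per cell, which agrees well with eleven. Check the original qPCR spreadsheet for a factor of two, or a conversion using DNA mass per cell. If it reports per cell, you probably have no disagreement.

If the units match, check what each method measured. Plot depth along the construct and recalculate it over just the qPCR amplicon, because partial integrations can leave heavy chain, light chain and marker at different copy numbers. Repeated promoters and hamster-derived sequences can lose reads to mapping quality filters, so use unique coding regions against genomic bins of similar GC content. Check depth at the qPCR reference gene too. CHO is aneuploid, and a reference present once but assumed to be present twice doubles the estimate.

Next comes qPCR calibration, which tight replicates don't test. Supercoiled plasmid standards can amplify late and inflate the result, so repeat with a linearised standard if that is what was used.

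Real copy loss is the remaining candidate, especially after long culture without selection, so do dig out the passage numbers and look for falling titre. If the desk checks don't settle it, run both DNA preps together by digital PCR, with heavy chain, light chain and two reference loci whose depth looks normal. Digest outside the amplicons first to separate tandem copies. Side-by-side qPCR will also do, and a bank vial can replace the old prep. If the preps agree, the gap was methodological, whereas a lower value in the later one points to instability.

If it is just units, report "approximately 11 copies per cell at banking by qPCR, consistent with sequencing." If copies were lost, give the confirmed bank figure and mention the decline rather than averaging the two.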